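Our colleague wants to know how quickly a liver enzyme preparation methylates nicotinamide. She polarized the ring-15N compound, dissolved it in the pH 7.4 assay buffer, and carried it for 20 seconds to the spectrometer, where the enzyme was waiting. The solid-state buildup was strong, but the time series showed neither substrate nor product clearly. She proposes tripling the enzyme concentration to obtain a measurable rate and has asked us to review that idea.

More enzyme cannot help, because the substrate probably arrived unpolarized. At neutral pH its low-field T1 is only a few seconds, and D2O does not fix that. She should transfer it in ordinary water at pH 12–13, which needs no protective additive or carrier magnet. Survival keeps improving far above the pKa of 3.35. She should then neutralize with pretitrated acid at the magnet, mixing quickly and thoroughly just before adding it to the enzyme, and expect to lose much of the signal. Laboratories report mixed outcomes, so she should verify substrate signal without enzyme before fitting rates.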